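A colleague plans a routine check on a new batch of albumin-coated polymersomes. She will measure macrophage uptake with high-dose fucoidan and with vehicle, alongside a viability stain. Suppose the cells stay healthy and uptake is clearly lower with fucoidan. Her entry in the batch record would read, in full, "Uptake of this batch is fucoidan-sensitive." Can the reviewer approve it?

Approve the entry as written. High-dose fucoidan does raise uptake of bare PEGylated polymersomes in serum-free RAW 264.7 cells, which is why flat or increased uptake of coated particles cannot exclude a receptor. Bare controls are needed to interpret such results, or to attribute inhibition to the coating. Here, however, uptake would clearly fall in healthy cells, and a boost cannot produce a fall. She claims only sensitivity to fucoidan, without crediting albumin or naming a receptor. Her ordinary comparison supports that, so she can go ahead.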